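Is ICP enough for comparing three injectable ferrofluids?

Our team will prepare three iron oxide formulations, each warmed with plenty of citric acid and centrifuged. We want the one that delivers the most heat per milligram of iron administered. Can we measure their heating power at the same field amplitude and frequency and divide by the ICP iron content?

Yes. Heavy, warm citrate treatment followed by centrifugation often leaves about half the iron nonmagnetic, which makes total iron misleading when you are judging the magnetic particles themselves. Your question concerns administered iron, though, and every form counts toward that dose whether it heats or not. A formulation carrying more inactive iron should be penalized for it.

Assay each final fluid and calculate heating power/(total iron concentration × heated volume). Label the results as watts per milligram of total iron, and pick the highest.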